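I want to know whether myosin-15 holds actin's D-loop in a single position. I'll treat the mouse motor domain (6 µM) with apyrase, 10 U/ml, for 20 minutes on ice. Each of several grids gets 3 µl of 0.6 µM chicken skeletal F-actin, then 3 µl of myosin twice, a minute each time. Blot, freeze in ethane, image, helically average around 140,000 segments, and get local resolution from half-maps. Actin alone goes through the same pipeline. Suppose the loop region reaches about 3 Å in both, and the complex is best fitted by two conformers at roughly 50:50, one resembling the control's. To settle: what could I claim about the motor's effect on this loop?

My first thought is that a 50:50 mixture, with one conformer resembling bare actin, is also what I would get by averaging half-decorated filaments. For that to explain the result, though, about half the subunits would have to lack myosin. Apyrase removes ATP and ADP, leaving the motor in rigor, where its affinity for actin should be well below micromolar. It is applied twice at 6 µM, ten times the actin concentration, so I expect nearly complete decoration. Half occupancy would also show up as markedly weak motor density right beside the actin interface. That is easy to check in the existing map, and unlikely under these conditions.

I also wonder whether two conformers simply fit better because they add parameters. At about 3 Å locally, backbone paths separated by a few ångströms should be distinguishable, and their presence in both half-maps would argue against fitted noise. The identically processed actin control makes a general processing artefact unlikely too. The exact proportions are less certain than the existence of the two paths.

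I would claim that rigor myosin-15 does not lock the D-loop into a single position. In decorated filaments, the loop occupies at least two conformations in roughly similar amounts, one like that of bare actin and another favoured by motor binding. That is consistent with the loop retaining flexibility, although a frozen average cannot tell me whether or how fast an individual subunit switches, or what happens in the motor's other nucleotide states.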